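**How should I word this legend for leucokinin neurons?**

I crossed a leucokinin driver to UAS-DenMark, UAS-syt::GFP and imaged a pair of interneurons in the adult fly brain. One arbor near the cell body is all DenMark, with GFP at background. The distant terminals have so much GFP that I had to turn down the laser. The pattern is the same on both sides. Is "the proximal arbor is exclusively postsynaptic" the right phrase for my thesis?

**Best answer**

For now, write "the proximal arbor carries a dendritic marker, and its synaptic output is unresolved."

The trouble is what syt::GFP reports. In peptide-producing neurons it can go mostly where the dense-core vesicles go. Terminals loaded with leucokinin could saturate your detector while small synapses using clear vesicles stay invisible elsewhere in the same cell.

To say more, repeat the cross with nsyb::GFP and stain both genotypes for leucokinin. Use membrane-labeled single-cell clones to be sure whose branches you are scoring. If syt::GFP mirrors the peptide while nsyb::GFP forms puncta in the peptide-free proximal arbor, that arbor probably has both inputs and outputs. Ignore a faint, even glow in the main neurite, which is probably cargo in transit. Confirmation takes serial immunogold electron microscopy showing clustered clear vesicles or a dense bar across from a postsynaptic thickening. Don't insist on T-bars.

If neither reporter labels the arbor, calling it input is reasonable. The evidence for this bias comes from one cell class, and yours may be cleanly polarized.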